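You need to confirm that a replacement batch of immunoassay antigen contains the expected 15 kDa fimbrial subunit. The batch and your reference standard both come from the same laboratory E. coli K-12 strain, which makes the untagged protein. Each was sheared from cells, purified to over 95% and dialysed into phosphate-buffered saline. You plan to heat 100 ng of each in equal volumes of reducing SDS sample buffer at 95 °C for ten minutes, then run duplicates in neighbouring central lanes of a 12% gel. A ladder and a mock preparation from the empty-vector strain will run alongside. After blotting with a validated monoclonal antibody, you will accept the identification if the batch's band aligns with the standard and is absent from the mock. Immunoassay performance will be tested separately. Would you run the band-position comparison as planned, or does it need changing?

Two samples of the same protein can migrate differently if they arrive in different salts, carry different tags or have been processed by different hosts. Here both are untagged, come from the same strain and have been dialysed into the same buffer. They will be loaded in equal amounts and volumes, and 100 ng is far too little to overload a lane. Neighbouring central lanes and duplicates leave little room for gel distortion to fool me.

Will the fimbriae come apart into subunits? Some, notably type 1, resist hot SDS and need acid treatment, and I have not been told which kind these are. But the standard is the same protein, prepared and heated in the same way. Poor dissociation would show up there as a weak or missing monomer, perhaps with material near the well. That would be a visible failure costing one blot, with no wrong identification, so I see no reason to add a harsher treatment in advance.

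A 15 kDa protein runs low on a 12% gel, though ordinarily still behind the dye front, and the ladder will show whether that region has resolved. I might miss a difference of a few residues, but I am not trying to verify the sequence. If the subunit runs slightly away from its nominal mass, the standard will do the same.

Could something else produce a matching band? K-12 has fimbrial genes of its own, and shearing releases other surface proteins. An impostor would, however, have to match the standard's position, bind a validated monoclonal antibody and be absent from the empty-vector preparation. That combination is very unlikely. The blot will not show that the antigen is folded or performs in the immunoassay, but performance is being tested separately.

I would run the comparison as planned. If the batch gives a band aligned with the standard near 15 kDa and the mock does not, I will accept the identification with high confidence.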